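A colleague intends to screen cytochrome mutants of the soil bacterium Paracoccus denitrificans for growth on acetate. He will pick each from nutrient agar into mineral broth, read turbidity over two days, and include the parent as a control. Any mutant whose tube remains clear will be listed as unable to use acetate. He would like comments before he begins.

Clear tubes need a follow-up. Cta1-only Bordetella bronchiseptica, another respiratory mutant, can fail in a usable broth depending on its source plate, and these mutants may too.

For each negative, take washed mutant and parent cells from both nutrient agar and solidified acetate medium. Inoculate triplicates at low and high densities, matched by viable counts, and watch for 72 hours.

If only acetate-agar cells grow, add that passage. If washing or heavier seeding suffices, revise the inoculum. If the mutant fails throughout while the parent grows, score it negative under these conditions.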